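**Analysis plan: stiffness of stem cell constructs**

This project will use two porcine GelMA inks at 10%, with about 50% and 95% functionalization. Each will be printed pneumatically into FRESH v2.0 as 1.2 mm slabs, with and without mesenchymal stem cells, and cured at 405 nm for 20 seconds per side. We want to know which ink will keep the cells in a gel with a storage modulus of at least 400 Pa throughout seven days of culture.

We will measure G′ on the printed slabs themselves, after bath removal, on days 0, 1, 3 and 7. Cast values would badly overstate it. The cell-free 95% ink prints more than ten times softer than it casts and swells about twice as much, so an apparently comfortable margin can disappear. We will check the size of that gap for the 50% ink. Until then, cast G′ divided by 15–20 will be our rough planning estimate.

Each ink will be prepared in three independent batches, with extrusion pressure recorded. Every batch will also provide castings matched in thickness, light exposure and rinsing. A subset of prints will be cured for longer, and if that closes much of the gap we will adjust the exposure before the culture series.

Rheometry will use 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. We will average punches within each batch, then report the mean and spread across batches. The ratio of cast to printed G′ will be listed separately.

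Swelling will be calculated as wet mass over freeze-dried mass after one day at 37 °C in our stem cell medium, since phosphate-buffered saline would give higher values. It will not be used to infer stiffness.

We expect the cells to make little difference initially. With vigorous growth, the 50% prints should soften sharply within the week, whereas highly functionalized prints with less growth should hold up. Ageing of the gel could contribute as well as the cells, so cell-free prints will be measured on the same days.

We will select an ink only if its cell-laden prints remain at or above 400 Pa at every time point. If neither qualifies, we will revise the formulation and measure new prints.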